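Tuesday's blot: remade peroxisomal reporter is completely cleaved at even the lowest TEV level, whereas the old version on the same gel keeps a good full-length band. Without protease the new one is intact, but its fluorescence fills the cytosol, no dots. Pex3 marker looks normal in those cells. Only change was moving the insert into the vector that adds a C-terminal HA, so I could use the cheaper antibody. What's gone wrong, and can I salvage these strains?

The HA tag has almost certainly masked the targeting signal, assuming your reporter uses a PTS1. Pex5 needs that signal at the extreme C terminus, so anything added after it blocks import. The reporter then stays in the cytosol, where TEV can cut all of it. That also explains the diffuse fluorescence with normal Pex3 dots. Check the plasmid map or sequencing read to confirm that the PTS1 runs straight into HA.

These strains won't report import as they stand, and lowering TEV won't help. The quickest fix is to return to the old reporter and antibody. To use anti-HA, move the tag to the N terminus or an internal linker, and put a stop codon directly after the PTS1. Make sure the HA-bearing cleavage product is large enough to see and resolves from the full-length band. Adding a PTS1 after the existing HA should also work, though neighbouring residues affect import efficiency, so carry over the original upstream linker.

If the reporter is on a plasmid, lose it and retransform the same hosts. If it is integrated, repair the end in place or remake it from the parent. Check for dots and a protected band beside the old version before scaling up.

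Keep one of the current strains, because it is an excellent cytosolic control for complete TEV cleavage.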